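When does a higher score fail to mean more of the thing being scored? Staining for bacterial material in the colon wall signals a leaky gut in rhesus macaques. Yet healthy African green monkeys stain like some chronically infected macaques despite an intact lining, possibly because their immune cells retain the material. A macaque threshold calls them diseased.

In brain imaging, smoothing that stops at anatomical borders averages fewer image points than ordinary smoothing of equal width. If the accuracy score penalises blurring, it can win just by blurring less, while anatomy takes the credit. In both cases, the things compared differ in a second quantity that moves the score.

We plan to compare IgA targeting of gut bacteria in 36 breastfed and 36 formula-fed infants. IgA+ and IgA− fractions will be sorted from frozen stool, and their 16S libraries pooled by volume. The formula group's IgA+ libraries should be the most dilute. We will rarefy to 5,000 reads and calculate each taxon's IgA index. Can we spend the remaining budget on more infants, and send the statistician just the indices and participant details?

Feeding group, like monkey species or smoothing method, brings a second difference with it: how unevenly raw reads fall between an infant's two fractions. Shallow libraries may lose rare variants during denoising, which subsampling cannot restore. Rare taxa would then look poorly coated in formula-fed infants, although neither mechanism nor direction is established. More infants would only make a false difference more convincing.

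Raw depth imbalance can influence the IgA index even after equal rarefaction, so the statistician needs the original counts too.

1. Before rarefying, record log2(IgA+ reads / IgA− reads) for each infant, and plot it by group and batch.
2. Test imbalance and batch by PERMANOVA on Euclidean distances between index profiles.
3. Fit each taxon as index ~ group + imbalance + batch + age + sex, reporting results with and without imbalance.
4. Reserve money for resequencing before recruiting further. If the groups barely overlap in imbalance, regression cannot separate it from feeding.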